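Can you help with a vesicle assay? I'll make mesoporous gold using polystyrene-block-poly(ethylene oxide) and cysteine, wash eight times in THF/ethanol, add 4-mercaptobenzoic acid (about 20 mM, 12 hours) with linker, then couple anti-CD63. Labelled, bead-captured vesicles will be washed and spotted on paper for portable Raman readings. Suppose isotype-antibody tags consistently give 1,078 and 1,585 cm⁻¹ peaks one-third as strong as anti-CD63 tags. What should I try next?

The peaks at 1,078 and 1,585 cm⁻¹ are the ring modes of 4-mercaptobenzoic acid on gold, so your isotype tags are surviving the washes. Could paper or synthesis residues imitate them? Cellulose scatters near 1,095 cm⁻¹ but lacks a matching 1,585 band, polystyrene would show its strongest ring band near 1,001, and cysteine has no aromatic ring. After eight solvent washes and 12 hours in concentrated thiol, residues should contribute very little beside the enhanced reporter.

That points to nonspecific tag retention, and your protocol lists no blocking step. After antibody coupling, quench any remaining reactive linker, then block both tags and capture beads with BSA, starting at 0.1–1%. Titrate the tag amount downward, disperse any aggregates before use, and add a wash or two after labelling. Include beads without vesicles to see whether the tags stick to the beads or to captured material.

The threefold excess with anti-CD63 already suggests specific detection. Try blocking first, and keep the conditions that give the best anti-CD63 to isotype ratio.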